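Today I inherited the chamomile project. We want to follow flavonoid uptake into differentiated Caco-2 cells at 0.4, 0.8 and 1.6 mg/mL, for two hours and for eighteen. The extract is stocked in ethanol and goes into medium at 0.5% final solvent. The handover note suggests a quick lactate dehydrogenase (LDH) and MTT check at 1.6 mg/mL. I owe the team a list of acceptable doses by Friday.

A pass at 1.6 would not vouch for 0.4. Once this stock meets water, its harsher components might precipitate at the top dose while remaining available further down. That behaviour is not established for chamomile, so I need to see the whole curve.

I will plate 0.05, 0.1, 0.2, 0.4, 0.8 and 1.6 mg/mL together, each at 0.5% ethanol, beside vehicle and lysis wells. Each exposure time gets its own set, since eighteen hours may harm cells at doses that two hours spares.

My measure is 100 × (treated − vehicle) / (lysis − vehicle) for LDH. Starting at 0.05, my list stops just before the first value over 10%, even if higher doses look clean or MTT looks healthy. If 0.05 fails, I go lower.

Meanwhile, I will gently spin cell-free aliquots and compare absorbance at 370 nm before and after. A growing percentage drop would show material coming out of solution. I will also test extract on lysate for assay interference and ask the team to measure LDH during uptake.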